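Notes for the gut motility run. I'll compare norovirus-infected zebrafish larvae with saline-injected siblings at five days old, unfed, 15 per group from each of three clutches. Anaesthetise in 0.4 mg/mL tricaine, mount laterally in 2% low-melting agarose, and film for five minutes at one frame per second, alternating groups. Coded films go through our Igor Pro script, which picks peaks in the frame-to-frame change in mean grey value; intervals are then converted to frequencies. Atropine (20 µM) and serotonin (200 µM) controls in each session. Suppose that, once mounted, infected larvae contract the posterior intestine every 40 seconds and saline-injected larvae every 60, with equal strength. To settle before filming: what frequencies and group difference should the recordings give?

Your timing leaves plenty of room. At one frame per second, you get 40 frames per cycle in infected larvae and 60 in controls, and a contraction lasting roughly several seconds or more will span multiple frames. Five minutes holds seven or eight contractions in the infected group and about five in the controls. Simple counts would be coarse, but you are using intervals, and a timing error of a second or two is only about 2 to 5% of one interval, against a 20-second difference between groups.

The main thing I would consider is whether the script's peak picking could distort the comparison. To erase the difference, it would have to miss about a third of the infected contractions, or add about 50% more events selectively to controls. With equal contraction strength, well-separated events and identical settings on coded films, that is unlikely. A script using the absolute brightness change could count contraction and relaxation separately, which would inflate both groups' rates. That is easy to recognise as paired peaks by laying one trace beside its film, and nothing you describe suggests it is happening. Tricaine and mounting could affect motility, but your assumed intervals already apply to mounted larvae, so they need no further correction.

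You should therefore get about 1.5 contractions per minute (0.025 Hz) in infected larvae and 1.0 per minute (0.017 Hz) in saline-injected siblings. That is an increase of 0.5 per minute, or 50%, corresponding to an interval one-third shorter. Use a fixed posterior intestinal region and the same peak settings throughout, and go ahead with filming as planned.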